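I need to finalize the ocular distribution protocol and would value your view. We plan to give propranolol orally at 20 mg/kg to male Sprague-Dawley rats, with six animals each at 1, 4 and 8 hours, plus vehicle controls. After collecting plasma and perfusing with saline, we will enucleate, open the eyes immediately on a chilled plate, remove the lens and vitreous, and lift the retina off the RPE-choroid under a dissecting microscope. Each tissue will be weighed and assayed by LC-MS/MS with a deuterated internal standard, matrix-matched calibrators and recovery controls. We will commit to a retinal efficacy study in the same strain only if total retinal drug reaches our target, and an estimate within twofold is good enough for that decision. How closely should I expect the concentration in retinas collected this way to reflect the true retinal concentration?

The main threat to a retinal measurement of propranolol would normally be the tissue next door. As a lipophilic base it binds melanin, and a pigmented RPE-choroid might hold a hundred times the retinal concentration, so a fragment making up 1% of the sample could double your result. Sprague-Dawley rats are albino, however, so that reservoir is absent. Even if RPE-choroid made up 5% of the sample and held three times the retinal concentration, you would read only 10% high. The same lack of a steep gradient limits transfer between the layers after death, especially with immediate, chilled dissection.

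Blood should matter even less. It occupies a few percent of the retina at most, propranolol generally concentrates in tissue relative to plasma, and you are perfusing. The saline could draw out some drug, since propranolol crosses membranes readily, and this is the error I can size least well. Most retinal drug should be bound to membranes or trapped in acidic compartments, though, with only a small fraction free at any moment. I would expect a few minutes of perfusion to remove well under half.

Adhering vitreous would also push the result down by adding weight with little drug. A rat retina weighs roughly 10 to 15 mg, so carrying over 2 or 3 mg would lower the concentration by about 10 to 25%. A weighing error of half a milligram adds around 5%. Sensitivity should be comfortable, because even 100 ng/g gives about a nanogram per retina, and your internal standard, calibrators and recovery controls cover suppression and extraction losses.

The largest scatter will probably be real variation between rats, because oral propranolol undergoes heavy first-pass metabolism. If animals vary by 50%, six per time point gives a standard error near 20%, which is adequate for your decision.

I would expect the measured concentrations to fall within roughly 30% of the true total retinal values, more likely low than high, and I am quite confident they will be within twofold. Since the efficacy study uses the same strain, the result applies directly. Go ahead with the protocol as written.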